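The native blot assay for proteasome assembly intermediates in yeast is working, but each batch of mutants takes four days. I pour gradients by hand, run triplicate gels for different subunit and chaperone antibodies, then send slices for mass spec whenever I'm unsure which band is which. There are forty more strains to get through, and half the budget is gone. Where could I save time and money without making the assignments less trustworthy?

I'd screen every strain on one gel and reserve the full workup for those with new patterns.

1. Build a reference ladder from strains you've already characterized by mass spec, including wild type and mutants that accumulate known intermediates. Freeze single-use aliquots and run them on every gel.
2. Replace triplicate gels with two-color fluorescent detection, pairing a subunit and a chaperone antibody from different hosts. If they're all rabbit, label the primaries directly or reprobe, weakest first, checking that stripping worked.
3. Cast gradients in batches and store them wet at 4 °C for up to a week. Also try a uniform 4% gel against your references. It resolves the larger species well, though small intermediates may still need gradients. Precasts are better if labor is your main cost.
4. Assign bands by comigration plus two diagnostic markers, such as a core subunit with Ump1 for immature core particles. Spend follow-up blots on ambiguous strains.
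5. Send only new or conflicting bands for mass spec, with one representative per pattern and the matching wild-type slice. Batch them into one submission.

Grow and freeze the pellets ahead, including a second independent culture for confirming hits. Before committing, score three or four solved mutants blind with the shortened protocol. If the calls match, forty strains should fit on about five gels.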